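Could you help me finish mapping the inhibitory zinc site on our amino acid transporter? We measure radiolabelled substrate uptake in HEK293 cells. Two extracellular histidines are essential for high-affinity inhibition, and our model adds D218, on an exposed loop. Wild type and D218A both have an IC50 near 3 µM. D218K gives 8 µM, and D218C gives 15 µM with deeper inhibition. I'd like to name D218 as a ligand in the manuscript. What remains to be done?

Hold off on naming it. Removing the carboxylate changed nothing, and that is your most telling result. Some sites still bind zinc after losing a ligand, but your other mutants cannot show that this is one of them. Lysine can act at a distance and cysteine can create a contact, so both can alter inhibition where the native residue never touches zinc.

1. Locate D218 and the other candidates in outward-facing and inward-facing models. Note each one's domain and access to water.

2. Complete the series with glutamate, which tests tolerance for length. Lysine probes repulsion but may swing into solvent, while cysteine can coordinate with stricter geometry. Histidine is bulky and may block surface expression. Interpret only constructs with adequate surface levels and uptake.

3. Titrate zinc from submicromolar to millimolar levels. Run wild type alongside, plus an essential histidine mutant to reveal background low-affinity inhibition.

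4. Compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to the zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the fraction inhibited through the high-affinity site. Report K1 and f, since D218C seems to lose potency while gaining depth. Neither is a binding constant. If one component suffices, use the background control to distinguish a lost site from complete inhibition through it.

5. Spend most of your effort challenging the model. Mutate the other candidates and seek a zinc-bound structure in which to measure their distances to the metal. Start any simulations without imposed zinc bonds, and remember that stability does not prove coordination.

For now, write that the D218 side chain is unnecessary for inhibition and its predicted contact is in doubt. Laboratories have had mixed results here, so let the new mutants and structural distances test this reading.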